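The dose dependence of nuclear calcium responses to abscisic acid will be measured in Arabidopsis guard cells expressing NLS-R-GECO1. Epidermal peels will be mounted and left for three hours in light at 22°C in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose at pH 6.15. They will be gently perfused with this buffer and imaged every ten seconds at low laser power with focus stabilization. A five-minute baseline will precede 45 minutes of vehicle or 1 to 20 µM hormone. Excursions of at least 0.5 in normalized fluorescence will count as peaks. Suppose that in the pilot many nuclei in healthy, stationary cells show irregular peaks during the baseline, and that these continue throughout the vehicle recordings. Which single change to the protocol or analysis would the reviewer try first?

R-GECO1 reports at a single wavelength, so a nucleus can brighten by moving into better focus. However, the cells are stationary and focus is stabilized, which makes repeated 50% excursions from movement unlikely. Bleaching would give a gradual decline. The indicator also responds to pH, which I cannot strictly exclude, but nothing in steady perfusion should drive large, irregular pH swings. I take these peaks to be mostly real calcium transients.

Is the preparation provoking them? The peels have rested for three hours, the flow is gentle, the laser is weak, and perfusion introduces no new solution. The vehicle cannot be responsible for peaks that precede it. An unchanged solution can still be a continuing stimulus, however. Opening buffer has been found in experiments with this reporter to drive nuclear fluctuations through its 20 µM CaCl₂, despite the high potassium, and simply leaving that salt out can stop them. I could not have inferred this from so low a concentration. It rests on limited experience and has no established mechanism, so I would treat it as the leading suspect.

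Left in place, those fluctuations would count as hormone responses at every dose. They would also raise the baseline fluorescence by which I normalize, making real responses look smaller, and no change of threshold would repair both problems.

My single change is to record without added calcium. I would open the stomata in the full buffer as planned, then switch just before imaging to 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, using it for the baseline and all treatments. I would compare vehicle traces in the old and new perfusates over the whole recording, and make sure that 20 µM abscisic acid still produces a response, so that I do not mistake unresponsive cells for resting ones.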